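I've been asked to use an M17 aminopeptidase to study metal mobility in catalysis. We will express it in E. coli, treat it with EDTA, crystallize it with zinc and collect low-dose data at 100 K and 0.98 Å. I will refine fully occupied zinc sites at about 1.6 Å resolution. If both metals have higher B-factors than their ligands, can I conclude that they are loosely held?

Radiation damage would be most people's objection, but the low dose makes it an unlikely explanation.

What bothers me more is reading meaning into one free parameter when its neighbours are locked. Whatever is wrong in the locked ones has nowhere else to go. People fitting pollutant uptake by plastics meet this when they pin the curve to zero: an unmodelled early burst turns into an exaggerated rate constant.

I am pinning both element and occupancy. If the real atom has fewer electrons than zinc, refinement can only lower the modelled peak by smearing it out. The B-factor goes up, and I announce motion that isn't there. Freeing occupancy wouldn't settle it, since a lighter atom and a partly empty site look alike.

So I couldn't conclude that yet. This type of enzyme can bring manganese from E. coli through EDTA and zinc crystallization at both sites, and manganese has a convincing anomalous peak at my wavelength. I'll get a fluorescence spectrum after back-soaking, and add a dataset from the same crystal at 1.305 Å, past zinc's 1.283 Å edge. If the peaks rise and the spectrum shows manganese, I'll refine with manganese scattering factors and Mn–O distances of 2.15–2.2 Å. Only then will I check occupancies and see whether any excess B-factor remains.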